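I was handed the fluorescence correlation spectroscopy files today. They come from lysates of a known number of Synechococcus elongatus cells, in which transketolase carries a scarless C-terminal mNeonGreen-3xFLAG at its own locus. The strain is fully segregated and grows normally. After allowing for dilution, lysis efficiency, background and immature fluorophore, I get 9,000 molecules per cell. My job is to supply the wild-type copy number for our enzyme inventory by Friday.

Proteins carrying this tag in S. elongatus tend to be about half as abundant as their untagged versions, even after scarless editing. Counting molecules in solution won't rescue me, since the cells already held fewer before anyone lysed them. I need to divide by the tagged-to-wild-type ratio, so I'll enter 9,000/0.5, or about 18,000 copies. I'll mark that as provisional, because support for the factor is thin and transketolase might be unaffected. To firm it up, I'd compare native peptides from matched tagged and wild-type cultures by mass spectrometry.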